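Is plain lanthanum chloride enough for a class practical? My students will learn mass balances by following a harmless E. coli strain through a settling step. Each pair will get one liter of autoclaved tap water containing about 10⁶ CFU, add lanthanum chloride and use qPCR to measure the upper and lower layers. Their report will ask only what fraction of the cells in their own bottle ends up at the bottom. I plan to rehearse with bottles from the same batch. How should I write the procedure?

**Best answer:** Yes, the ordinary procedure suits this class.

Lanthanum flocculation gets people into trouble when they establish capture in autoclaved tap water and assume it holds for water fresh from the tap. There it can drop to no enrichment, and they need to compare runs with and without 20 mM sodium bicarbonate added beforehand. Your students' samples are themselves autoclaved, and their conclusions stop at their own bottles. Your rehearsal uses exactly the water they will use, so there is no such mismatch.

I would write the handout like this.

1. Start with the spiked liter at room temperature, and swirl it to distribute the cells.
2. Add 1 mL of 0.2 M LaCl₃, which gives a final concentration of 0.2 mM.
3. Mix for 20 minutes so that flocs form and collect the bacteria.
4. Leave the bottle undisturbed for one hour.
5. Gently move the upper 900 mL into a clean container, keeping the tubing clear of the sediment. Save this liquid, because the mass balance needs it.
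6. Homogenize the remaining 100 mL, so that a small aliquot represents the whole layer.
7. Extract DNA from both portions, run qPCR and express each result as copies per mL of that portion.
8. Multiply the lower result by 100 and the upper result by 900. Divide the lower total by the two totals combined.

Capture above 60% is a reasonable expectation in autoclaved tap water, and your rehearsal will show what to put on the marking sheet. Have students compare their answer with 10%, the share that the bottom layer would hold if the cells stayed evenly spread. They should call it the share in the floc phase, since it doesn't measure DNA lost during extraction.

Run the practical with lanthanum alone, as you planned.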